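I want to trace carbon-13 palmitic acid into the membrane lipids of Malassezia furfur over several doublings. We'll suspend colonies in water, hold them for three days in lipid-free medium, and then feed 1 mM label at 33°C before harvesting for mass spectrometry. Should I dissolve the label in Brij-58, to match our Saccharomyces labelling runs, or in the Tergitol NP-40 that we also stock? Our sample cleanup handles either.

Most people would worry about unlabelled lipid from the plates diluting the tracer, but three days without lipid, followed by several doublings, should keep that small.

I'd look harder at the wish to match methods between species. Keeping a solubiliser constant seems to remove a variable, but two organisms need not respond to it alike. A compound can be fully dissolved and still support no growth, so that the cells appear unable to use it.

Your label would meet that fate in Brij-58. Although Saccharomyces synthase mutants feed happily from it, starved M. furfur doesn't grow on 1 mM palmitic or oleic acid at Brij concentrations from 0.001% to 1%. We don't know whether inhibition or poor delivery is responsible. You would spend expensive tracer, harvest little beyond the inoculum, and perhaps mistake that for a metabolic difference between the yeasts.

Choose Tergitol NP-40, checking that the bottle isn't Nonidet P-40. At 1% it permits efficient growth on palmitic acid and none alone, which suits a tracer experiment well. Warm the label into 10% Tergitol at 10 mM, filter, rewarm just before use, and dilute tenfold. Rehearse once with unlabelled acid, alongside a Tergitol-only flask that should stay clear.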